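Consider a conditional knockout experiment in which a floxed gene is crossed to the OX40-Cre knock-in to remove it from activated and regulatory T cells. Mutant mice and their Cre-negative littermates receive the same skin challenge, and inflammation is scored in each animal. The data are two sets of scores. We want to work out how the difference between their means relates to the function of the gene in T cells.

Deletion occurs wherever Cre has acted, which for this driver includes much of the normal epidermis and its follicles. The littermate difference is therefore D = T + K + I, where T is the effect of T cell deletion, K that of keratinocyte deletion, and I their interaction. More mice sharpen D but cannot isolate T.

Cre-negative skin sets K and I to zero. So transfer purified Cre-positive T cells, floxed or wild-type at the target, into Cre-negative hosts and compare their scores. Marrow chimeras also work, although they include other blood lineages.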